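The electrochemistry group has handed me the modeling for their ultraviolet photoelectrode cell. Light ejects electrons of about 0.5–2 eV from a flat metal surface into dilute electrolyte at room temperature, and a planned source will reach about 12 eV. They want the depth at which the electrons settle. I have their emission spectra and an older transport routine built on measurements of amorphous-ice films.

Depth depends on how quickly an electron forgets its direction, so elastic scattering needs my attention first. The film values are too weak for liquid water, even if the routine correctly treats them as isotropic momentum transfer. I would place electrons too deep, and both sources sit below 20 eV, where the error is worst. I cannot expect one scale factor to suit all energies.

My main job is to swap in mean free paths from liquid-microjet experiments and ab initio calculations, keeping the angular distributions paired with them. The conversion is σ_el = 1/(nλ_el), at n = 33.4 nm⁻³. I will retain the film data for vibrations.

Next I will build cumulative tables of (dσ/dΩ)sin θ, invert them to pick θ, and spread azimuths evenly. If I have done that properly, σ_el(1 − ⟨cos θ⟩) will give back the liquid momentum-transfer cross section. Should angular tables prove unavailable, that liquid cross section with isotropic turns is my second choice.

Where the tables end, I will continue the elastic curve upward toward zero energy and let vibrational curves fall below a peak near 1 eV. These electrons start so low that I must vary both extrapolations. Below 0.1–0.2 eV, I distrust classical paths anyway.

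The evidence rests on one tuned framework, and outcomes elsewhere are mixed, so I need my own validation. I will use photoinjection distances under 2.5 eV, then bulk radiolysis separations of roughly 7–8 nm root-mean-square at 8–14 eV, repeating with a full secondary spectrum. Continuous-slowing-down ranges offer a loose check beyond a few hundred eV.

If 12 eV tracks still run long, I will try local termination by capture, starting with about one seventh of gas-phase dissociative attachment plus autodetachment. That strength is fitted, so the group gets depth profiles with and without it.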